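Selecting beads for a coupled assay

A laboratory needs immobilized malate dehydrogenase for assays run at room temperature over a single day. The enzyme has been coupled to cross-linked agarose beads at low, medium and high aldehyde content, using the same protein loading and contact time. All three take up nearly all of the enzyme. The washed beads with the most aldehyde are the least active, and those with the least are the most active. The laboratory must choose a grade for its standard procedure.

Choose the low-aldehyde beads, provided that their activity lasts through a working day. The ordinary interpretation fits these measurements: more reactive groups allow more bonds to each enzyme molecule, and extensive attachment can distort it.

Cutting back reactive groups can backfire when the carrier is hydrophobic, as lignin is. There the exposed backbone adsorbs protein and probably inactivates it, so one begins with dense functionalization or a hydrophilic coating and tests a quenched carrier for binding. These beads, however, are agarose, which is hydrophilic and adsorbs very little protein. Wider spacing between its aldehydes uncovers no damaging surface, and there is nothing to mask.

Proceed with the usual characterization. Record activity per gram of washed beads, and report recovered activity as the specific activity of the bound enzyme divided by that of the free enzyme. Then run as many successive assays as a normal day requires. Multipoint attachment often improves stability at some cost in initial activity, so move to the medium grade only if the lightest one fades too quickly.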